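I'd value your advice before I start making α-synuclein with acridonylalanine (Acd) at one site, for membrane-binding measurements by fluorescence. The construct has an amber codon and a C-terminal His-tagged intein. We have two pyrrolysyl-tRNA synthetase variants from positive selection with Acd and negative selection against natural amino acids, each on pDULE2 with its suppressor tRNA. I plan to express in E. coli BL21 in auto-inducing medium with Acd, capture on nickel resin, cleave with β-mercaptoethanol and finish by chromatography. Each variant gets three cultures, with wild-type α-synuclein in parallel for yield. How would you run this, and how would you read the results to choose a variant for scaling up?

I start with what the yield measures. Because the His-tagged intein is C-terminal, chains that stop at the amber codon wash through the nickel resin. Recovered protein therefore reports readthrough, whichever amino acid was inserted.

Could that be phenylalanine or another natural residue? A synthetase accepting no Acd at all could still give a dark, full-length band. But these variants survived selection against precisely that activity, with no Acd competing, and supplying Acd should reduce it further. It would probably take tens of percent misincorporation to reverse a clear yield ranking, and I'd expect much less. A small unlabelled fraction would occupy some membrane but contribute no Acd fluorescence.

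I'd run the cultures as planned with roughly 0.5 to 1 mM Acd, adding a small Acd-free culture for each variant. A faint band there wouldn't disqualify one, since it overstates the background with Acd present. I'd check that the BL21 strain is DE3 if the promoter is T7, then cleave, remove the intein on nickel and finish by ion exchange. I'd confirm the product by gel fluorescence and intact mass, where phenylalanine would appear 117 Da lighter than Acd. Since Acd absorbs strongly in the ultraviolet, I'd compare yields by a protein assay rather than uncorrected A280.

I expect both variants to give predominantly Acd-labelled protein, at lower yield than wild type. I'd scale up the one giving more purified protein per litre with the correct mass, ideally about 95% labelled or better, and take the cleaner one if yields are similar.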